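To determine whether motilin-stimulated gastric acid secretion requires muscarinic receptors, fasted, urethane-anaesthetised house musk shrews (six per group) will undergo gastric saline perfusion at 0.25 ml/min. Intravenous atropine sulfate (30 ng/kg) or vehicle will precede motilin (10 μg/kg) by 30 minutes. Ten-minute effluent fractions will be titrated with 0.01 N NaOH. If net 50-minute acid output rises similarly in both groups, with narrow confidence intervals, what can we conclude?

Your acid reading depends on secreted acid reaching the effluent. Some will be neutralised by bicarbonate or linger in the stomach, but those losses should be similar between groups and are unlikely to hide a large inhibition.

The harder question is how much atropine reaches the receptors. A dose of 30 ng/kg supplies about 0.09 nmol of atropine per kilogram. Distributed through roughly 1–3 L/kg, that gives 0.03–0.09 nM before any protein binding or elimination, against a receptor affinity of around 1 nM. You would occupy under a tenth of the receptors, and clearance over the 80 minutes to your last fraction would reduce that further. Usual blocking doses are tens of micrograms per kilogram or more, about a thousand times yours, and species differences are very unlikely to bridge that gap.

You could therefore conclude only that this dose doesn't alter the response. Similar output is expected whether or not motilin needs muscarinic receptors, however narrow the intervals. Check whether ng was meant to be µg, then use a blocking dose, roughly 0.1–1 mg/kg, and show that it abolishes bethanechol- or carbachol-stimulated secretion over the same period. An intact motilin response would then support muscarinic independence in this preparation.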